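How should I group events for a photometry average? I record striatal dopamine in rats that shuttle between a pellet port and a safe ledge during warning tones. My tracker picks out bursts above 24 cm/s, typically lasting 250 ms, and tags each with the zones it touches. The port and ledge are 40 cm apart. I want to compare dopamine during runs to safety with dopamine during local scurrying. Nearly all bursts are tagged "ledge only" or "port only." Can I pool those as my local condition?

A 250 ms burst near 24 cm/s covers about 6 cm, and your goals are 40 cm apart. Even a complete crossing would rarely get both tags, because its slower start and finish fall outside the burst. Your local average could therefore contain many runs to safety, blurring the contrast you want.

Rebuild the conditions before averaging. Merge fragments less than 0.8 s apart, take the track from onset minus 1 s to offset plus 1 s, and tag it again as port, ledge, both or neither. Use port-then-ledge paths as runs to safety, and keep the reverse trips separate. Treat an event as local only if its wider path stays near one goal. Keep the original boundaries for speed and duration, and report both sets of tags.

The one-second margin is not well established, so check it against video and the return of speed to baseline. See whether your dopamine contrast survives halving and doubling it, and flag windows containing shocks or neighboring bursts.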